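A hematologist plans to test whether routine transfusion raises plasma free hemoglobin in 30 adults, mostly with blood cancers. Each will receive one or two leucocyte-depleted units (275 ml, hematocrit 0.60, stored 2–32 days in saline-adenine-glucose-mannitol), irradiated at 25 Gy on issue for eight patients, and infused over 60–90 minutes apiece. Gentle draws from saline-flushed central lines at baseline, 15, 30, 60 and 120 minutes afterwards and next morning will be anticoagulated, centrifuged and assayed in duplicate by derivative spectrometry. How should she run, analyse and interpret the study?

Each unit holds roughly 55 g of hemoglobin. Storage hemolysis of about 0.1–0.4% leaves 55–220 mg free, which in 3 litres of plasma would add roughly 2–7 mg/dl before clearance. Some will clear during infusion, so the observed rise should be smaller.

Could irradiation inflate this? It does damage red cell membranes, but the extra hemolysis accumulates over days of subsequent storage. Units irradiated on issue are infused within hours, so those eight patients belong in the main analysis.

She should time samples from the end of the last unit, discard the line's dead volume, separate plasma promptly and assay coded samples. She should also record the number and age of the units. After averaging duplicates, she should take each patient's change from baseline to 15 minutes as the primary outcome and report a paired comparison with its 95% confidence interval, using logarithms if values are skewed. A mixed model with patient as a random effect can describe the time course, with unit number and storage age as secondary predictors.

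An early rise that subsides would show that routine transfusion transiently raises plasma free hemoglobin, while a null result would limit any average rise to the confidence interval's upper bound. She should proceed with all 30 patients, expecting an increase of up to a few mg/dl, larger after two units or older blood, and mostly gone by morning.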